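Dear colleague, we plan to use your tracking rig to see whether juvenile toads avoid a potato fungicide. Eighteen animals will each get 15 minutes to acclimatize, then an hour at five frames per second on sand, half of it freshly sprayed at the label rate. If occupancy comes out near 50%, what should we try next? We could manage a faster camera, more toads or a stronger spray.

All three options keep the same stopping time. A process with a long lag gives little sign of itself at first, and measuring that early stretch harder won't reveal what follows. People who use morpholinos to alter RNA splicing in lab-grown retina face this too: the effect builds for weeks, possibly because entry is slow, and a weak early reading tempts them towards toxic doses.

For you, the lag is the time that toads take to explore and settle. An hour can give an even split for a formulation that they plainly avoid over a day, so you could miss real avoidance at the label rate.

Report such a result as too short to decide, without treating its confidence interval as a ceiling on later avoidance. Then repeat at the same rate for 24 hours, with infrared in the dark phase. Length matters much more than camera speed, so four positions an hour will do. Extend the run if the cumulative estimate hasn't levelled off.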